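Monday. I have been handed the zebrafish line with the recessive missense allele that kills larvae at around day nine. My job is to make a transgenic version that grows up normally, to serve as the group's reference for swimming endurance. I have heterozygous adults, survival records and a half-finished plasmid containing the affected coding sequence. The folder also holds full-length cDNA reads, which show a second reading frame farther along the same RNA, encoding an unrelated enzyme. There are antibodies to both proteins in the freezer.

Finishing that plasmid would be quickest, but I would be assuming that the mutant chromosome still makes enough enzyme. I don't know that. One base change can destabilize a shared RNA or alter its translation, lowering both products however unrelated their jobs are. The fish might survive anyway, because staying alive can take less protein than swimming well. I would then be calling weak fish normal.

The decision that matters most is therefore the insert. I will clone the fragment with both reading frames intact and arranged as they are in the genome. The single-gene plasmid, and any catalytically dead version, will be for working out which protein causes which phenotype. I will ask whether any promoter has already rescued this line and use it if so. Even the native promoter would need validating.

Next I need enzyme levels. I will collect genotyped wild-type, mutant and rescued larvae at day five, before deaths begin, and blot independent pools. For each pool, relative level = (enzyme band / loading band) / (the same ratio in wild type). If a shortfall remains with the single-gene plasmid and disappears with the full fragment, the allele affects both proteins.

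Then I will look for defects associated with losing the enzyme and compare endurance with wild type of the same background. Every fish gets scored before malformed ones are removed, or I will make the rescue look better than it is.

Could the extra enzyme do harm? It could, so I will compare wild-type fish with zero, one and two transgene copies, using controls matched for insertion site.

The evidence for this kind of depletion comes from one fly allele, with no established mechanism, so ours may spare its neighbor. If the blots show that, the simpler plasmid will do. Until then, both frames stay in.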